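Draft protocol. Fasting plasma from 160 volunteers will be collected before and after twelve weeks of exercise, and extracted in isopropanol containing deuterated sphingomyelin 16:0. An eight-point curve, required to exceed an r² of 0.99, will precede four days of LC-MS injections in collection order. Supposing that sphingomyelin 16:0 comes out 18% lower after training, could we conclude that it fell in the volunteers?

Comments. The draft establishes how signal relates to reference once, then relies on that relation for days. A correction that assumes the wrong relation writes its own pattern into the data. Protein interaction screens suffer from this when they divide by expression level although background rises less than proportionally, pushing well-expressed binders down the ranking.

Here the assumed relation is the opening slope, and collection order puts all the trained samples furthest from it. An 18% decline in slope would produce your entire result in unchanged plasma, so the conclusion would not follow.

A sphingomyelin's ratio to its own deuterated standard can drift during a long run. Neither the cause nor the usual direction is established, and a high r² says nothing about stability. Please revise as follows.

1. Randomise the run so that both visits are spread across all days.
2. Include a full calibration series and about six pooled quality controls on each plate.
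3. Fit the series separately, weighted by 1/concentration, and use the nearest acceptable one for each injection.
4. Interpret a decrease only if the corrected controls show no trend or steps, with a coefficient of variation within 25%.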